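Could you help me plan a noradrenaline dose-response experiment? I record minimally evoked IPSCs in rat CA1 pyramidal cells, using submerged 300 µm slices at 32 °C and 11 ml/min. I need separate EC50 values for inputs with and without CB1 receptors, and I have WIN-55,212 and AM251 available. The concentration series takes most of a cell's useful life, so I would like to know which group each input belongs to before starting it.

Classify with 1 µM WIN for just 2 minutes, keeping your flow and temperature. Waiting for a plateau makes this lipophilic drug hard to remove, and AM251 would leave CB1 blocked throughout your curves. A partial dip, averaging roughly 40%, is enough. Compare averaged sweeps, including failures, with equally long baseline windows.

Wash in plain solution for about 5 minutes, and start noradrenaline once amplitude is stably back in its baseline range. Otherwise, wash longer or discard the cell. Evidence for this recovery is limited, so check it every time.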